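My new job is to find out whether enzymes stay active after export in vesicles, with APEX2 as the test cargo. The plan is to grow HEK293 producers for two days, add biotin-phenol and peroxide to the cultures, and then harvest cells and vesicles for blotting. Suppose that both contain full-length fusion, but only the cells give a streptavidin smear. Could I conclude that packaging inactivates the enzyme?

That inference treats the cells as a positive control for a sample in very different surroundings. One enzyme population is packed into a monolayer, and the other is spread thinly through the liquid above it. An assay can succeed in the first setting and fail in the second with nothing wrong with the catalyst. Probably the dilution is responsible, but reactants might also be consumed or intercepted along the way.

A blank vesicle lane is therefore what I'd expect even from active APEX2. I would be blaming packaging for a failure caused by where I ran the reaction.

Vesicles that stay unlabelled in the dish can label well once pelleted, so that is where I must test them. I'll remove the medium untreated and label the cells separately. After clearing spins, tenfold ultrafiltration and polymer precipitation, I'll cover the intact pellet with 500 µM biotin-phenol for 30 minutes, add 1 mM H2O2 for one minute, quench and lyse. I'll change solutions gently to avoid losing it. A smear clearly above a matched pellet without peroxide would show that activity survives export.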